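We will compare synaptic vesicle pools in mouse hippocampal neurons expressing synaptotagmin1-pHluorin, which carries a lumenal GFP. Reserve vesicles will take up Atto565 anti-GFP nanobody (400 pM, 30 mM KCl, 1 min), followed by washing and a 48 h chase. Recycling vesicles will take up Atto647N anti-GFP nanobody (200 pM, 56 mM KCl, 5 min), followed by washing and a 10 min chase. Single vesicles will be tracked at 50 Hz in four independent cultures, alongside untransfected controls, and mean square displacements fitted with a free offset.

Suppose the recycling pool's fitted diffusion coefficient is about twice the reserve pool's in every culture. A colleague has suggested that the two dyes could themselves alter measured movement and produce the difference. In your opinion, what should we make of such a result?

Your colleague's suggestion needs a route from the dye to the measured movement, and the physical one is weak. Each dye is roughly a kilodalton, carried on a nanobody inside a vesicle about 40 nm across. It adds nothing to the outer diameter and is separated by a membrane from the synapsin, actin and motors that govern mobility. Atto647N is fairly hydrophobic and may touch the inner leaflet, but one or a few molecules there could hardly double or halve the mobility of the whole vesicle. If it made the nanobody stick elsewhere on cells, your untransfected controls would show that.

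The optical route is more plausible, because the dyes differ in brightness, background and bleaching, and therefore in localisation precision and track length. However, static localisation error adds a constant to the mean square displacement, as does motion blur for diffusive movement at a fixed exposure. Your free offset absorbs both, leaving the slope essentially unchanged. Unequal track lengths could matter if you fitted confined motion over different lag ranges, since longer lags flatten the slope, so use the same range for both pools. To produce a twofold difference after that, one channel would have to lose a large share of its fast vesicles, which is unlikely with two bright dyes sampled every 20 ms.

I would therefore take the result as a real mobility difference: recently recycled vesicles have about twice the apparent diffusion coefficient of those labelled 48 h earlier, which are your operationally defined reserve pool. That fits older vesicles becoming more tightly held in the cluster, although the tracking does not itself identify the tether. A dye swap would be a tidy confirmation, and I would expect the difference to follow the labelling protocol, but your conclusion need not wait for it.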